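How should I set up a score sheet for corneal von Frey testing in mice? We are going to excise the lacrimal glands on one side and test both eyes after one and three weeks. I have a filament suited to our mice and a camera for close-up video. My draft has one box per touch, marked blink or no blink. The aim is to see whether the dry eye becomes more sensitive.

Give each touch two boxes, one for a blink while the filament presses and one for a blink just after it leaves.

The reason comes from male Wistar rats. One week after both glands are removed, the dry eye responds less than the opposite sham eye during pressure, but frequently blinks on release. Sham eyes seldom do that. With a single box, the dry eye looks hypersensitive and its weaker pressure response disappears from view. Whether mice do this isn't established, so let your own sheets tell you.

Use a consistent hold and release window. Pilot clips showing the tip and lids together are worth trying to settle those timings. At both visits, work out the percentage of touches with the first box ticked, the second ticked, and at least one ticked. Also compare release blinks with blinks in equally long stretches without stimulation, since dry eyes blink more anyway.

Then compare dry and control eyes with and without release blinks. If the answers match, name your scoring rule and carry on. If they differ, publish both, and don't claim hypersensitivity on the combined count alone.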